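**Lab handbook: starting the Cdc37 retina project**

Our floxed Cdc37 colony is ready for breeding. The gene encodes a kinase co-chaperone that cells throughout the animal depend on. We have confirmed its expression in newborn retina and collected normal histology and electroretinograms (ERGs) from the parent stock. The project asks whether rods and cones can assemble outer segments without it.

1. **Order the 219-kb BAC-Crx-Cre, and get the construct confirmed in writing.** This step matters most. The 12-kb promoter version also deletes in retinal pigment epithelium (RPE) and brain. With housekeeping genes, it risks whorled retinas and runted, short-lived pups, where the BAC version may block outer segments yet preserve layering and growth.
2. **Run a tdTomato reporter cross.** Our preference rests on one gene pair, so see for yourself that photoreceptors glow and RPE stays dark. Check bipolar cells, which also express Crx.
3. **Mate Cre-positive flox/+ with flox/flox.** Unlinked loci yield one quarter knockouts and one quarter Cre-negative flox/flox controls.
4. **Stain sections for CDC37.** Inner retinal protein can hide the loss on blots.
5. **Collect postnatal day 9 eyes for histology and electron microscopy.** These show layering, cilia, and the first discs.
6. **Take ERGs around day 15 and sections around day 17.** Later, cell loss obscures developmental failure.
7. **Trace whorls, low weight, or bad teeth before interpreting them.** They may signal deletion beyond the neural retina, which neither ERGs nor healthy heterozygotes exclude.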